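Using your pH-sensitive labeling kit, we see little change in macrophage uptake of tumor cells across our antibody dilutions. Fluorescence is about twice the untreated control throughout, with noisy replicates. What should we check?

Your dilutions may all be saturating, or background may be masking a weak response. I'd check these in order:

1. Extend the titration from 10 µg/mL to 0.1 ng/mL in tenfold steps, with an isotype control. If the isotype also doubles the signal, suspect nonspecific uptake or aggregates.
2. Check target viability after labeling, aiming above 90%, because dying cells are eaten without antibody. Use less dye if it drops.
3. Put labeled targets in pH 5 and pH 7.4 buffers. A weak increase in acid points to labeling or detection settings.
4. Image at 1, 2 and 4 hours with about two targets per macrophage. Scoring the percentage of positive macrophages reduces noise from uneven seeding.

If it stays flat, confirm antibody binding and try a known positive, such as rituximab with Raji cells.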